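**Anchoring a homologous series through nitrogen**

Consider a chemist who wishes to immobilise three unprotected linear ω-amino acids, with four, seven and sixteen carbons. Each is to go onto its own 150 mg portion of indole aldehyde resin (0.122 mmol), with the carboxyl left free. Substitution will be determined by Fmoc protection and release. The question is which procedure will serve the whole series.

All three can be loaded directly by reductive amination in 3:2 acetic acid/methanol over molecular sieves. This solvent overcomes their poor solubility in dichloromethane and THF. Because acid can damage sieves, trimethyl orthoformate appears the natural dehydrating agent. Sieves nevertheless make loading approximately threefold more efficient, with a margin that may differ among homologues. They might act as a base and liberate amine, but that idea is untested.

To each resin portion, add 5 g of 3 Å sieves and 5 mL of anhydrous methanol, followed by a clear solution of amino acid (2.43 mmol, twenty equivalents) in 7.5 mL of glacial acetic acid. Agitate horizontally for 18 hours at 37 °C. Transfer the suspension away from the sieves, rinsing them with the same liquid.

In a fume hood, add NaBH3CN (229 mg) in anhydrous methanol (2.5 mL) and stir at room temperature for 18 hours. The tube must be vented, since hydrogen evolves and HCN may form. Wash with methanol until no dust remains, treating the liquids as cyanide waste.

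These conditions are established from C4 to C16, so apply them to the entire series without preliminary screening.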